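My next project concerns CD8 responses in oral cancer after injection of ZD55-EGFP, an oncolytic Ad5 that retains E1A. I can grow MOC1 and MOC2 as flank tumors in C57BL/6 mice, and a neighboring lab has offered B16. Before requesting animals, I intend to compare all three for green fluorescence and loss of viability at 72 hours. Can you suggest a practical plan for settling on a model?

Put a small efficacy pilot for both MOC lines into your animal request, and let it make the choice. Grow tumors to around 80 mm³ in immunocompetent mice, then administer 7.5 × 10^8 PFU in 50 μL into each tumor once a day for five days. Measure growth beside vehicle-injected controls. There is no head-to-head evidence for this method of picking lines, but the culture screen has a known blind spot.

B16 illustrates it. Even 1,000 PFU of ZD55 per cell produces virtually no green signal or cell loss. The cultures still express E1A and increase MHC I and CD80 on their surface, and injected flank tumors mount a strong response that depends on CD8 T cells. Your oral cancer lines may or may not share that behavior.

Finding newly made E1A in a dark MOC culture would demonstrate entry that fluorescence overlooked, but would not tell you whether treatment will work. Use whichever MOC line responds in the pilot. If neither does and melanoma can serve your question, accept the B16 and use it without rescreening.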